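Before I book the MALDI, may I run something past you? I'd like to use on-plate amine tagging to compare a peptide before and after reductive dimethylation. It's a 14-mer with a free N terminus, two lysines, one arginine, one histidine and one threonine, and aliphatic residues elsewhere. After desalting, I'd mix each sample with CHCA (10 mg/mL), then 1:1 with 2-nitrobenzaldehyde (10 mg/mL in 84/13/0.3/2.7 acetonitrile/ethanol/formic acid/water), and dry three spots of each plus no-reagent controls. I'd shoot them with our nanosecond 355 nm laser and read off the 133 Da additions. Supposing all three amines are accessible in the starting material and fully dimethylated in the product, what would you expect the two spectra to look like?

Let's start with what the tag needs. At 355 nm, 2-nitrobenzaldehyde rearranges to reactive 2-nitrosobenzoic acid, and condensation with a primary amine adds 133.02 Da. Any ordinary Schiff base formed during drying adds the same mass and also needs a primary amine. We start with three sites, the N terminus and two lysines, and dimethylation makes all three tertiary, blocking both routes.

Could other residues keep the product reactive? Arginine stays protonated, while histidine and threonine side chains don't readily give stable dehydrated adducts here, so we'd expect traces at most. Could tagging be incomplete? That is likely in an acidic matrix, but it changes the relative peak heights without erasing the contrast between samples.

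For the starting peptide, we should therefore see MH⁺ followed by a ladder at +133.02, +266.03 and +399.05, probably with the triply tagged peak weakest. For the product, we should see one main peak 84.09 Da above the original MH⁺, with essentially no 133 Da ladder. The no-reagent controls should show just the respective parent peaks and their usual salt adducts. Your comparison should work as planned.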